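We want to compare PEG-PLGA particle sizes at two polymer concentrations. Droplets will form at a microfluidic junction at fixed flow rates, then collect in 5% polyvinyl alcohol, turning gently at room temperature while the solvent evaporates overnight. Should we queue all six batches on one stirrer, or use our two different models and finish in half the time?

Changing equipment midway can introduce a shift that replicates never reveal, much as changing the software that quantifies a faintly expressed gene can alter its apparent link to cancer survival. When a stirred bath breaks up the polymer solution, different models at equal rpm can give diameters about a third apart, probably because their agitation differs.

That concern rests on the stirrer making the droplets. Yours are made at the junction, which fixes how much polymer each contains. Gentle mixing in ample surfactant merely keeps them suspended as they harden, so queuing would cost days for little benefit. Use both stirrers, and compare the concentrations as usual.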